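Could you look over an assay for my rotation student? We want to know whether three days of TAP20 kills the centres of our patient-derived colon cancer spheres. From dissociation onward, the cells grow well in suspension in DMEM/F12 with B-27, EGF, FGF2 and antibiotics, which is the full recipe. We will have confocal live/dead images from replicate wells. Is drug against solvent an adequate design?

Yes, it is. I would ask for more if the spheres were grown with the ROCK inhibitor Y-27632, because that supplement abolishes TAP20's core killing and can make a responsive culture look resistant. Findings vary between labs, so people who use it should check their spheres both ways. Your recipe contains none at any stage, and your cells thrive, so you already have the condition they would need to add.

Have your student seed 3,000 cells per well in 96-well ultra-low-attachment plates and allow three days for spheres to form. Give 5 µM TAP20 or matched solvent for 72 hours, leaving the nutrients unchanged. Stain, confirm that the solvent controls are healthy, and compare death in the cores between the two arms.

Extra core death answers your question. Should there be none, check TP53, confirm in monolayers that the drug blocks starvation-induced ATF4, and include responsive HCT116 spheroids before reporting no killing at that dose and time. Go ahead with the two arms in your present medium.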